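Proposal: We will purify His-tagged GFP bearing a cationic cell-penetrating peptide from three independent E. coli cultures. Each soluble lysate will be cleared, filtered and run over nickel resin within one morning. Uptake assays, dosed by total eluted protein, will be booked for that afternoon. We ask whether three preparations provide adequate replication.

Review: All three preparations rely on one binding site being exposed. An obstructed site gives a low result however often you repeat it. In damaged mouse eggs recovering without microtubules, a stain for DNA breaks fades although damage persists, probably because disordered chromosomes exclude the labelling enzyme.

Your fusion may similarly evade nickel, possibly through a masked tag. Each eluate could then be mostly host protein, and you would consistently underdose and underestimate uptake.

Keep three preparations, but move the assays. Mix unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature, and include 0.2% in the elution buffer. This can greatly improve capture and purity while preserving folding. Compare an untreated portion the first time, and allow time to dialyse out the detergent and verify brightness before dosing cells.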